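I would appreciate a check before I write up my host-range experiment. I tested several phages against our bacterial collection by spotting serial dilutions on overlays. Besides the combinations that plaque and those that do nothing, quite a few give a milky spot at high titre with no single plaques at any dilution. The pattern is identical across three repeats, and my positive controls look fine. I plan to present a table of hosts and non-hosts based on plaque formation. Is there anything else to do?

The milky spots need one more experiment before they go in either column. They may reflect non-productive effects such as lysis from without, but a phage can also replicate without spreading fast enough to make a plaque. Your repeats and controls show that the pattern is consistent and the stocks are active, which would be true in both cases.

1. Sort your results into plaques, zone only, and no effect. Calculate efficiency of plating only for countable plaques. Those pairs need no further proof.
2. For each zone-only pair separately, grow the isolate to exponential phase in broth, add about 0.1 phage per cell, and measure the starting titre. A heavy dose could kill cells directly and mask new phage.
3. Set up three controls: phage in cell-free medium, phage with its propagation strain, and the isolate alone to check for resident phages.
4. Shake everything for 24 hours at a temperature that suits your bacteria.
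5. Spin or filter out the cells and titrate on the propagation strain. The test isolate would give you nothing to count.
6. Work out log10(final titre / starting titre) for at least two independent experiments, each in duplicate. Accept a reproducible increase beyond both titration error and any change in the cell-free control. Repeat close calls.
7. Add positives to the host range as "amplified in broth without forming plaques". Label the others "no amplification detected under these conditions".

You may find that only a minority amplify, though some can rise a thousandfold. Evidence on how often this happens is narrow, so only your own tests will give the rate for your collection. Whether isolates without any zone would yield further hosts is uncertain, and showing growth suppression would take killing curves.

If you cannot do the broth work, give these pairs their own column and explain that their host status is undetermined because spotting cannot distinguish non-productive effects from replication without plaques.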